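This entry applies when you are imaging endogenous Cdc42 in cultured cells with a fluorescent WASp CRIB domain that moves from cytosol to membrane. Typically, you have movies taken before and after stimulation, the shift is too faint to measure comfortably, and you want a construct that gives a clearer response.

Avoid simply doubling the domain. Back-to-back WASp CRIBs occupy the plasma membrane of resting cells even under a weak promoter, spoiling the baseline.

1. Build a CRIB–fluorescent protein–CRIB sandwich and dimericTomato–CRIB, keeping the single domain for reference. Both layouts improve relocation while partly preventing prelocalization.
2. Image unstimulated cells alongside free fluorescent protein, and discard designs with strong rims. The warning rests on one construct examined qualitatively, so inspect your own.
3. Choose dim cells, because surplus sensor hides movement. Recruit the ITSN1 catalytic region with rapamycin to activate Cdc42, and record for about five minutes.
4. Rank designs by background-corrected cytosolic depletion, 100 × (1 − after/before). Expect the dimer to lead at roughly 30%.
5. Confirm a rising membrane-to-cytosol ratio and watch a membrane marker, since shape changes can imitate relocation.
6. Test Rac and Rho activators, then binding to nuclear-anchored active GTPases, because the dimer can bind overexpressed active Rac1. Use mitochondrial anchors for sensors excluded from nuclei.
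7. Recheck after changing linker, tag or cell type, as performance may shift.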